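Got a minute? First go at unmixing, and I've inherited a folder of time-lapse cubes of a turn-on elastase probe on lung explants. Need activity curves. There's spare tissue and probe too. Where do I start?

Start by using the spare tissue and probe to make reference spectra. Unmixing estimates how much of each reference is in every pixel, so your curves depend on getting those right. First check the old metadata for wavelengths, exposures, timestamps and when probe went in, then match those settings on the same instrument.

Image an untreated explant for autofluorescence, which is strong in lung, and probe on an explant once it stops brightening, adding elastase if needed. Also image intact probe at the working concentration, immediately after adding it to an inhibitor-treated explant. It still glows, sometimes with a shifted spectrum, and can be counted as activity if left on. Recording on tissue captures binding and optical effects, but subtract each explant's autofluorescence from its probe spectrum. If the two peak-normalized spectra differ by more than replicates do, unmix with both and plot only the cleaved component. If they match, or their weights swing erratically against each other, use just one probe component and treat the intact glow as baseline, since near-identical spectra can't be separated reliably.

Try one time series first, working on a copy. Subtract the dark offset, correct for exposure differences, and mask saturated pixels. Run non-negative linear unmixing in the instrument software or Python, with the same references for every frame. Untreated tissue should read near zero for probe, autofluorescence should stay roughly steady, and the residual (what the fit leaves over) should look like noise. If you see airways in the residual, add a separate airway reference.

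Next, correct any drift and draw regions on the autofluorescence image, so you aren't choosing by the result. Plot mean probe signal minus its first value after addition, and take the early linear slope as relative activity. Use the raw component values, because autoscaling each frame destroys the curve. Average explants from the same animal or donor before doing statistics.

To show the rise is elastase, run fresh explants with and without inhibitor, alongside probe in medium alone. For neutrophil elastase, try 10 to 100 micromolar sivelestat, added 30 to 60 minutes ahead and left in.

If you can't reproduce the old settings, take autofluorescence from a pre-probe frame and estimate the probe spectrum by subtracting that from a bright late frame of the same region.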